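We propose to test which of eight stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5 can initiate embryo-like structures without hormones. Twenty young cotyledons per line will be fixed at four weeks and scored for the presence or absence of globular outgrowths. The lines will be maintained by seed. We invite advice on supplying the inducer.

Review: The obvious choice, inducer in the medium, stimulates whole explants continuously, and heavy input can steer a process away from its intended end. Oilseed membranes swamped with a lipid precursor, for example, reportedly switch from using it to destroying it, for no known reason. In tomato, inducing medium gives abundant globular structures that never mature, which is why people who need plants induce locally with beads.

That loss matters only when the answer depends on development beyond the globular stage. Your tissue will be fixed for a yes-or-no score of initiation, and your plants will come from seed. A structure destined to arrest is still a true positive.

Use the ordinary method. Lay the cotyledons on hormone-free medium containing 10 µM dexamethasone, include the usual solvent controls, and score at four weeks as proposed.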